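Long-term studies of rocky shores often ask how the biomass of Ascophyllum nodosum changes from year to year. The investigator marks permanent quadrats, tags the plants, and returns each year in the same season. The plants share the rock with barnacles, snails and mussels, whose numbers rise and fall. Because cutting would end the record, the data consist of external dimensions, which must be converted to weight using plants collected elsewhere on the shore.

Choose dimensions that will remain measurable in the heaviest mussel year. Length times maximum circumference squared gives the best calibration, but settling mussels enlarge the bundle and bind it with byssus threads. Measuring over them overestimates mass, while freeing the shoots breaks them. Both effects are known from field experience and remain unquantified. They can be examined by measuring fouled spare plants before and after cleaning.

For plants over 10 cm, record length (L) and the circumference (c) of all shoots 2–3 cm above the holdfast. Standardise tape position and tension, since a 10% girth error can shift mass by about a fifth. Record length alone for plants of 2–10 cm, and count smaller ones.

Measure, harvest, clean and weigh about 200 plants outside the quadrats. Fit ln(mass) = a + b ln(L × c), with a separate length equation for small plants. Back-transform with a bias correction and sum per unit area.

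Expect roughly double the scatter on the log scale, which makes quadrat totals more trustworthy than small individual changes.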